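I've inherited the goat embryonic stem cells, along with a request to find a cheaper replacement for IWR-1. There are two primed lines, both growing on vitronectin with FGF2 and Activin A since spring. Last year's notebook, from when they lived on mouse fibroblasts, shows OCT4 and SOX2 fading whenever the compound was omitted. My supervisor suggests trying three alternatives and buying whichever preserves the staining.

Every alternative could pass if nothing needs blocking. IWR-1 probably counters feeder WNT, and cattle cells under our present conditions can keep both markers without it for at least four passages. Reports conflict, and these are goats, so I'll check first.

Both lines get four to five passages with IWR-1, nothing, the WNT activator CHIR99021 at 3 µM, or both, alongside withdrawal on feeders. If only CHIR99021 alone and the feeder control lose staining, we may need no replacement, pending long-term stability, karyotype and differentiation checks. If untreated cells lose it, inhibition stays.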